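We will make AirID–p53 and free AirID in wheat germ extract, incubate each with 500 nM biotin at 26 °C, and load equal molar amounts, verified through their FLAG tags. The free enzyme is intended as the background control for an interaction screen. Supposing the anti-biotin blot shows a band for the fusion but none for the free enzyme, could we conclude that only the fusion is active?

Unequal expression would be most people's first thought, but your FLAG measurement covers that.

Notice that your samples differ in what can receive the signal, as well as possibly in activity. When detection needs a responsive recipient, a poor one hides real activity. Vaccine vectors based on mild Newcastle disease virus illustrate this: they give falsely low counts in cells that show little damage when infected.

Your fusion brings p53, a plausible recipient, while the free enzyme offers only itself. You could wrongly declare it dead and drop a necessary control.

That pattern is expected with both proteins active. Unfused AirID, unlike BioID and TurboID, doesn't detectably biotinylate itself, and nobody is sure why. Incubate it with biotin, ATP and an AviTag protein of a different size, beside a no-enzyme reaction. A labelled substrate would establish catalysis. Keep free AirID in your screen, because it can label other proteins, as it does in cells given 50 µM biotin.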